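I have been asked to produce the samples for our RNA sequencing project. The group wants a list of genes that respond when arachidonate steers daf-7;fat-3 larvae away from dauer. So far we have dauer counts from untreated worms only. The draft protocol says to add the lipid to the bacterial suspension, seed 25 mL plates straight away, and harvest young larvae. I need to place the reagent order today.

The gene list will only be useful if the treatment actually rescues. I would instinctively order arachidonic acid, but the free acid can leave dauer formation unchanged when added at seeding. I might pay to sequence two groups that are both heading into dauer. The sodium salt gives the same species in buffer, so it is a doubtful substitute.

I will order methyl arachidonate, dissolve it at 31.9 mg/mL in ethanol for a 100 mM stock, and freeze it under argon. For 50 µM across the agar, I need 50 µM × 25 mL ÷ 100 mM, or 12.5 µL per plate. That goes into the bacteria just before spreading, and controls get 12.5 µL of ethanol.

I will keep cholesterol at 13 µM and score companion plates after 72 hours at 20°C. Only once I see fewer dauers will I submit RNA. If I see no change, I will check washed worms for the lipid or its products. Any responding genes could reflect arachidonate's metabolites as well as arachidonate itself.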